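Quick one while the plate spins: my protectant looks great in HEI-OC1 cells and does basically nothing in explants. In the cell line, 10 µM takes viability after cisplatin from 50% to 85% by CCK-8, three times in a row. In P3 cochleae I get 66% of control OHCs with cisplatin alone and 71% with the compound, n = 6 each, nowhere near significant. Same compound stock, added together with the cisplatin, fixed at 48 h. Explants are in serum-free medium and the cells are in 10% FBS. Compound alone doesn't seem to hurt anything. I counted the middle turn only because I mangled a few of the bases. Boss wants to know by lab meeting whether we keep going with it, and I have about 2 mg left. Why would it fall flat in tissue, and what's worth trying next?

I'd give it one more focused round. My best bet is that the protection is specific to HEI-OC1 cells, which divide and respond to cisplatin differently from hair cells, but your explant test wasn't decisive.

- The cell result could be inflated, since CCK-8 reads metabolism and reducing compounds can generate color directly. Run cell-free wells with compound, and confirm rescue by counting live cells.
- Tissue exposure may be inadequate. Try 3, 10 and 30 µM with a 2 to 4 hour pretreatment, plus compound alone at the top dose.
- Your injury window is narrow. With only 34% loss, six explants could miss partial protection. Aim for 50 to 60% loss, and count bases too, pairing ears from each pup. If you count by phalloidin alone, add myosin VIIa and require a body under each bundle, since cisplatin can leave a few bundles without one and blur a small difference.
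- Serum could alter solubility or free drug levels. Repeat the cell assay in explant medium, with matched controls.

Do the plate checks first, since they take days and no pups. Include sodium thiosulfate as a positive control in the explants. At a molecular weight near 400, 2 mg makes about 500 ml at 10 µM, so you have plenty.

Tell your boss it's unconfirmed in tissue. Stop if the rescue vanishes on direct counts, or if no tolerated dose protects explants while thiosulfate does.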